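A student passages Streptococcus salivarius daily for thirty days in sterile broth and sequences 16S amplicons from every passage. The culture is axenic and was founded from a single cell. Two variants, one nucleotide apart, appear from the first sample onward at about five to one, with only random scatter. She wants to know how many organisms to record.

**What should she do with the two counts?**
She should add them and record one organism, as the steady ratio suggests.

**When would that reading be unsafe?**
In a mixed community, separate organisms can hold a constant ratio through shared habitat or dependence. There, both sequences must be classified and sought in whole genomes before merging.

**Why can she skip that search?**
Her pure culture descends from one cell, so no second organism is present to track the first. Two variants stable from the outset are copies within its genome.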